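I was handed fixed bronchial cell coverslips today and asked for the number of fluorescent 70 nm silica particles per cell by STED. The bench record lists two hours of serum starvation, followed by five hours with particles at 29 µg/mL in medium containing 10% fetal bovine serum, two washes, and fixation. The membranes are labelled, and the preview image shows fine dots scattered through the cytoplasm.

I should count these coverslips in the normal way. Silica becomes uncountable when it meets cells without serum and forms micrometre-sized surface clumps, which overload the detector and cannot be segmented. Good dispersion in a cuvette does not exclude that. Here, though, starvation ended before any particles arrived. The exposure itself contained serum, and the fine dots fit with that, so I have no reason to request new samples.

I will scan each cell from bottom to top with 30 nm pixels and 130 nm steps. After deconvolution, I will use Otsu thresholds to find the signals and watershed to separate neighbours. Then I will fill the membrane outline and tally the objects it fully encloses.

My spreadsheet will keep that tally apart from particle estimates. For any agglomerate of width w, I will use d = 70 nm and calculate w/d, 0.91(w/d)², and 0.74(w/d)³ for chain, sheet, and sphere packing. I will label those as rough figures for previously starved cells exposed with serum.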